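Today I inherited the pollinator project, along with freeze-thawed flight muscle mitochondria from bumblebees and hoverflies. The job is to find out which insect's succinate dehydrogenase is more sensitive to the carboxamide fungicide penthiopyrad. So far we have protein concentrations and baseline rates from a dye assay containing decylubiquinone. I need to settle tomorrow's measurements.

Above all, I must add no quinone, because it competes with penthiopyrad and could weaken inhibition unequally in the two insects. I will follow succinate:cytochrome c reductase at 550 nm, with cyanide and rotenone present, relying on native quinone. After matching uninhibited succinate dehydrogenase activities, I will titrate at constant DMSO, subtract the malonate-resistant rate and fit IC50s. Then I will repeat with 20 mM glycerol-3-phosphate, which bypasses the enzyme but shares native quinone and complex III. A far higher IC50 there implicates succinate dehydrogenase, whereas a close one means both complexes may contribute.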